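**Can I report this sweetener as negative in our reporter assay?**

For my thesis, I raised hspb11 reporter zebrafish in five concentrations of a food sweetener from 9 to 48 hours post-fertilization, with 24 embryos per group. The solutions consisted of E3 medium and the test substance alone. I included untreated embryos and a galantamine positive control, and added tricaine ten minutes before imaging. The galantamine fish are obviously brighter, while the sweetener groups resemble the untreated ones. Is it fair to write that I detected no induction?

**Best answer:** That is fair, provided the measurements agree with your visual impression. A flat hspb11 result becomes suspect when embryos spend the exposure under anesthesia, since the reporter seems to need excess muscle activity and tricaine shuts that down. Yours received it only for the last ten minutes, after the exposure had done its work. The bright galantamine group also shows that the assay could respond. You can analyze this as an ordinary negative, with no extra anesthesia controls.

First, quantify a matching trunk region in each consistently oriented embryo and remove the background. There is no need to separate notochord from muscle.

Second, work out the fold change at every concentration by dividing that group's average by the untreated average. Do the same for galantamine, and show the uncertainty on each value.

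Third, apply a cutoff that lies beyond the normal variation of your untreated fish. A value of 1.5-fold is reasonable if they are fairly uniform. Even good inducers reach only about threefold, so a much higher bar could hide real effects.

Fourth, inspect all five concentrations. Responses can peak in the middle of a series and decline again, so the top dose alone does not settle the matter.

Finally, list survival beside fluorescence, so that readers can see whether your range approached lethal levels. If no sweetener group reaches the cutoff and galantamine does, write that the sweetener produced no detectable induction over the tested range between 9 and 48 hours post-fertilization.

Keep the claim to that statement. The assay can overlook substances that hamper movement without overstimulating muscle, so a broader claim about motor safety would need a movement test, and one about muscle structure would need birefringence imaging. For the question you asked, the experiment you have already done is the right one.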